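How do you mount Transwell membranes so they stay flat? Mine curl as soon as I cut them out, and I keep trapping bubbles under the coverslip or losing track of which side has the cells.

Fix, stain and wash in the intact insert, and cut only when the slide is ready, since drying worsens the curl.

- Invert the insert and cut most of the way round with a fresh scalpel. Grip the edge with fine forceps before finishing, remembering that cells seeded inside now face down.
- Lay it cells up on about 10 µL of mountant, and cut an asymmetric notch to track orientation. If it still curls, trim the rim or halve it.
- Add about 20 µL on top, then lower a No. 1.5 coverslip slowly from one edge to push air out.
- Cure flat overnight in the dark, without pressing.

If you lose track, focus through it. The nuclei should be nearer the coverslip than the pores.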